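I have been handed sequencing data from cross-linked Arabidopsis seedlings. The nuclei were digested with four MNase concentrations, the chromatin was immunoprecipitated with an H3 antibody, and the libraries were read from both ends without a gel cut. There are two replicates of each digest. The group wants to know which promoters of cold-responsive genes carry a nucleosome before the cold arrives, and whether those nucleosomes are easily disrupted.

A quick nucleosome-sized profile could have me reporting occupied promoters as empty. Fragile nucleosomes are cut internally even by the lightest digest, so their DNA falls below the usual window. Plotting all sizes won't rescue them, because intact nucleosomes swamp the short pieces.

My primary track must therefore be the lightest digest's fragments under 140 bp, scaled to counts per million (CPM) of that size class alone. I'll scale the 140–200 bp class separately and treat each digest likewise.

I'll call short-fragment positions with at least five fragments, keeping those that overlap no ordinary nucleosome or have fourfold or more short than long CPM in that digest. Then I'll regress log2(short CPM + pseudocount) on log2(concentration), using the median of sample medians as the pseudocount, and remove the GC trend. Strongly negative slopes within 200 bp upstream of a start site mark my fragile promoters.

The evidence is mainly from flies and yeast, so I'll check that these promoters show a short-fragment peak inside the mononucleosomal trough that fades with digestion.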